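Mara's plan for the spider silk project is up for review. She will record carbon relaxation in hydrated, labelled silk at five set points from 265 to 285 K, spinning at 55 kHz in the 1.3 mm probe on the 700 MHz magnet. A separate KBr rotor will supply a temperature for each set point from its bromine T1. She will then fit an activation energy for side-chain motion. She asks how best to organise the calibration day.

The relaxation series is fine, but the calibration needs a second thermometer. With external KBr in this kind of probe, at this field and around these set points, ⁷⁹Br T1 and chemical shift can give temperatures about 10 K apart. More seriously for an activation energy, the T1 span can be about half again as large as the shift span, even while it matches the set points. Results differ between labs, so Mara needs to find out what her probe does.

I suggest organising the day as follows.

1. Anchor the KBr shift at a known temperature, without using T1 to supply that temperature.
2. Equilibrate at 265, 275 and 285 K, and measure T1 and shift back to back at each. Do this at slow spinning and at 55 kHz, since the disagreement can appear at both slow and fast rates.
3. Return to the first point to look for drift.
4. Compare the absolute temperatures, and then compare the spans. Agreement on one does not establish the other. If both agree within the precision she needs, she can keep her T1 calibration.
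5. If they disagree, recheck the referencing and the T1 fits. Then run neat methanol with the same probe, set points, spinning rate and gas flow. Calculate T = 409.0 − 36.54Δ − 21.85Δ², where T is in kelvin and Δ is the hydroxyl–methyl separation in ppm.

Methanol can track the shift's span closely, which makes T1 the likely outlier, though not a proven one, as methanol means a different sample and run. A matching span also does not confirm the absolute temperatures.

Mara should adopt whichever span her methanol supports as her first working choice and report the disagreement. If no two methods agree, she should fit the silk data on each scale and report the range of activation energies.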